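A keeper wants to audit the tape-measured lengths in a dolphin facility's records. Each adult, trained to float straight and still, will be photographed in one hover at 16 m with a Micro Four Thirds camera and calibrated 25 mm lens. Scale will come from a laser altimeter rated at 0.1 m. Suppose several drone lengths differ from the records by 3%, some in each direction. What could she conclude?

Model answer. Body curvature is the obvious concern, but these animals hold themselves straight.

More important is that the scale rests on a single short distance. Any error in such a distance enters the result as a fraction of it, and field errors can far exceed an instrument's rating.

Here the rating suggests 0.6%, making a 3% discrepancy look like a faulty record. Yet with tilt and spurious readings over water, effective height error is probably 0.3–0.4 m, and lengths from 16 m scatter by roughly 2–3%. She could therefore see these differences with perfect records, and cannot conclude that any needs changing.

She should repeat the audit at about 45 m. Despite the coarser image, lengths from 40–50 m are roughly two to three times more precise, with similar mean accuracy. That ratio rests on few animals, so she should establish her own bias and spread with a floating target of known length. She should then average several separate hovers per dolphin, correcting for tilt and smoothing spurious heights, and query only records lying well outside that measured uncertainty.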